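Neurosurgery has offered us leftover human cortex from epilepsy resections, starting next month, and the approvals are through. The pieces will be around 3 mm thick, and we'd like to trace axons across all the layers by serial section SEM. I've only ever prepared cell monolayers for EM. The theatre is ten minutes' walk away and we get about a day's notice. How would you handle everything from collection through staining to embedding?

I'd fix in theatre, slice to about 1 mm while keeping the full cortical depth, and use a Hua-style osmium stain. Rehearse on animal brain first, since penetration is the big change from monolayers.

Bring cold, fresh 2.5% glutaraldehyde and 2% paraformaldehyde in 0.1 M cacodylate with 2 mM calcium chloride, pH 7.4. Ask for uncauterised tissue and immerse it immediately in at least 20 volumes, handling it as potentially infectious. Back in the lab, cut slabs perpendicular to the pia and including white matter, photograph them, and fix for 24 to 48 hours at 4 °C with agitation. Trim to about 2 mm wide and keep spares.

After buffer rinses, give 2% buffered osmium tetroxide for 90 minutes, then 2.5% buffered potassium ferrocyanide for 90 minutes without rinsing between, both at room temperature. Follow with filtered 1% thiocarbohydrazide for 45 minutes at 40 °C, 2% aqueous osmium for 90 minutes at room temperature, 1% uranyl acetate overnight at 4 °C then two hours at 50 °C, and Walton's lead aspartate for two hours at 50 °C. Wash twice for 30 minutes in water after ferrocyanide and each later bath to prevent precipitate. Use a fume hood and arrange toxic and uranium waste disposal beforehand.

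Dehydrate through 50, 70, 90 and 100% ethanol and three changes of dry acetone, 30 minutes each. Infiltrate with 1:1 acetone and Spurr's resin overnight, then pure resin for a day with two changes. Embed flat and cure at 70 °C for 48 hours. Epon also suits tape collection, but needs longer infiltration.

Before cutting a series, check for a pale core by microCT or a central cut, and confirm continuous membranes at both edge and core by EM. If the core is pale, double the first osmium or slice thinner. Keep the full 3 mm only if your tracing needs it, using a dedicated large-block protocol such as Song, Feng and Helmstaedter's. Follow it in full, including its much longer ferrocyanide bath and later osmium steps. Ninety minutes of ferrocyanide can leave gradients in thick blocks, while several days at room temperature can strip osmium and damage the surface.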